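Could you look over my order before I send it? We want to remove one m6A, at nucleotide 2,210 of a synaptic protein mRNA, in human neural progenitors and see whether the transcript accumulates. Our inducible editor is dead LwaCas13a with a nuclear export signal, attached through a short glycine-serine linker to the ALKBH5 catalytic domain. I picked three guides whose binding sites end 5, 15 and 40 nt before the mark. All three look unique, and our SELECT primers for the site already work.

Please change the order, because all three guides may leave the mark untouched. Keeping the adenosine unpaired suits ALKBH5's usual preference, but this particular fusion works with guides that cover the base. It can fail only 3 nt away, so spacings borrowed from other Cas13 editors are unsafe.

Make your main spacer the reverse complement of nucleotides 2,196–2,223, which is −14 to +13 around the mark. Add 2,191–2,218 and 2,201–2,228, as the ideal register is unknown, and confirm that each is unique. Keep your 5-nt guide as a probable negative. It also tests the boundary, which has been mapped at just one site.

Induce for about 24 hours and run SELECT. Compute 2^(−ΔΔCt) relative to an unmethylated position on that mRNA and to uninduced cells. Choose the guide giving the most product, which means the least methylation, and expect some mark to remain.

Your cytoplasmic editor suits the abundance question. Compare it with a non-targeting guide and with the H204A inactive fusion carrying the winning spacer, since occupying the site could itself displace a reader.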